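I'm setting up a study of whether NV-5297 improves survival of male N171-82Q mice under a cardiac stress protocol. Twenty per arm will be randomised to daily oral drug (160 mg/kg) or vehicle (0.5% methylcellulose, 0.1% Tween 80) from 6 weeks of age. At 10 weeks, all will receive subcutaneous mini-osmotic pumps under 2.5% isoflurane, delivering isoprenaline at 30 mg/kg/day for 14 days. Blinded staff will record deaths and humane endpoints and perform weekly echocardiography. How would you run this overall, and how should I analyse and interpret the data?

Run it as planned, with survival as the primary outcome. Fix humane endpoints beforehand, count them as deaths, balance litters and surgery order across arms, and continue dosing throughout the infusion. Plot Kaplan–Meier curves from implantation, censor survivors at day 14, and report a log-rank test and a hazard ratio with its confidence interval. Report any earlier losses by arm. Analyse echocardiography with a mixed model, remembering that later scans represent survivors only.

Anaesthesia and pump implantation could kill an occasional mouse, but the procedure is brief and usually well tolerated, and at 10 weeks these mice are well short of end-stage disease. Both arms also undergo the same surgery, so it cannot by itself create a survival difference. Your question concerns survival under the whole protocol, so keep perioperative deaths in the analysis.

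Better survival on drug would mean that NV-5297 protects these males under this stress, with preserved ventricular function supporting a cardiac benefit. Twenty per arm will reliably detect only a large effect, roughly a threefold hazard reduction if most mice reach an endpoint.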